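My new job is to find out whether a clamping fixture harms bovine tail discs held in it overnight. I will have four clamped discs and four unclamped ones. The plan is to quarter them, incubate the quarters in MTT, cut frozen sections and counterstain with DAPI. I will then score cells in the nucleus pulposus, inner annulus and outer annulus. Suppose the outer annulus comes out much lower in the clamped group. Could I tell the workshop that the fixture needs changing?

A low figure from bovine outer annulus makes me think of the trouble with Calcein AM and ethidium homodimer-1. Applied directly, that pair misses most living cells in this region and still labels damaged ones, so healthy tissue looks nearly all dead. With those dyes I would pretreat with Collagenase P.

But this plan uses no Calcein AM. Living cells will be identified by the formazan they make from MTT, and DAPI shows the nuclei of those that make none. This assay reads high in healthy outer annulus without any digestion. Quarters also preserve the anatomy, which I need in order to see where the clamp does its harm.

So I will follow the plan as written. For each region I will divide the formazan-positive cells by all cells counted, take one value per disc, and compare the two groups. If the clamped outer annulus is clearly lower, I will report a real loss of viable cells and ask the workshop to redesign the grip.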